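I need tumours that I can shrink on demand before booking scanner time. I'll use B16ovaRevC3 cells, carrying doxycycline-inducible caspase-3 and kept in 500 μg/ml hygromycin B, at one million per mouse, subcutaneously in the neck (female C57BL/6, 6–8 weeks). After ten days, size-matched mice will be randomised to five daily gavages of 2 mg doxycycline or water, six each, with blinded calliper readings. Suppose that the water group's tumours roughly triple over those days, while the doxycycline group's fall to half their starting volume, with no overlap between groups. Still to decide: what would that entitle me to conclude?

The comparison is between tumours of the same engineered line, matched for size and handled alike, so the question is what differs besides induction. Leaky caspase expression, or the history of hygromycin selection, could make these cells grow differently from parental B16ova. That history is shared by both groups, however, and is already in place at randomisation. Leak would matter if it made untreated tumours stall or regress, whereas these triple. It would also tend to narrow the gap, and the halving is measured against each tumour's own starting volume.

Doxycycline itself does not cancel, because only one group receives it. At roughly 100 mg/kg daily it could slow growth through effects on mitochondria or metalloproteinases. To explain this result, though, it would have to turn a tripling into a halving within five days, a sixfold difference in an aggressive melanoma. Modest slowing is plausible, but regression on that scale is far more readily explained by the induced caspase. Tumours lacking the switch and given doxycycline would be needed only for a formal claim about mechanism.

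Calliper readings on the neck are imprecise, and the two groups' tumours may differ in oedema or dead tissue. Yet a sixfold volume difference means about a 1.8-fold difference in diameter, well beyond likely error in blinded readings.

The result would justify concluding that this doxycycline regimen reliably shrinks established B16ovaRevC3 tumours to about half their volume in five days, most probably through induced apoptosis. Complete separation of six mice against six gives an exact two-sided rank test p of about 0.002. That is sufficient to book the scanner using the same schedule. It does not establish cure or lasting regression, and if the scan targets cell death itself, early sessions should be included, since apoptosis precedes shrinkage.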